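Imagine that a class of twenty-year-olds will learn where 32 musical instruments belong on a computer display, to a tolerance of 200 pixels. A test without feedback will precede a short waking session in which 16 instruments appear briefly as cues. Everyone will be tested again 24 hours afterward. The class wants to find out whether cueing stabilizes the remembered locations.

**1. Where should the class expect the final placements to fall?**

About three quarters will be closer to the student's own pre-cue placement than to the correct location. Small personal misplacements carry over to the next day.

**2. Suppose a trumpet starts 90 pixels east of its target and then moves 48 pixels north. What does subtracting its initial error reveal?**

Final error is √(90² + 48²) = 102 pixels, so the subtraction shows only 12 pixels of change. Distances from the target omit direction, and most of the 48-pixel movement disappears. Any stabilizing effect of cues can disappear with it.

**3. How should the class analyse the experiment?**

It should exclude wild pre-cue guesses and give the cued and uncued sets comparable starting errors. For each instrument, it should calculate drift as √(Δx² + Δy²), using the differences between the student's two placements. Having chosen drift as primary in advance, it should compare the sets within students. Because an unchanged answer may be wrong, it should also report final distance from the correct location.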